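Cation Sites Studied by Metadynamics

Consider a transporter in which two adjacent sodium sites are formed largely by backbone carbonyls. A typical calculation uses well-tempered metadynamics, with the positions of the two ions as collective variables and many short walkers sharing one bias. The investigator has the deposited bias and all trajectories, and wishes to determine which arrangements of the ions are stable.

A metadynamics surface is reliable only if the unbiased motions equilibrate during sampling. A side chain that never contacts sodium can reorient its coordinating carbonyl, so infrequent rotamer changes may conceal a real basin despite repeated ion crossings.

Inspect the torsions of every carbonyl donor. Those that flip frequently in each walker need no treatment. For a slow one, build an independent surface with each rotamer restrained, never sharing bias between rotamers or assuming a common energy zero. Then calculate the torsion's free-energy profile at each fixed sodium occupancy to establish which rotamer that occupancy favors.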